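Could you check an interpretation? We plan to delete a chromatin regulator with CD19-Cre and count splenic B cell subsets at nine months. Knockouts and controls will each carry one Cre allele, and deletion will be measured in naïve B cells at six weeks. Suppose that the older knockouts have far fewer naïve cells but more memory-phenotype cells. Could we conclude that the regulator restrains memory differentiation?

Many reviewers would ask about the Cd19 copy disrupted by the Cre insertion, but both groups share that. The weaker link is that genotype would come from one population and phenotype from another, months later, with heavy cell loss in between. Conditional deletion seldom reaches every cell. If it makes cells less fit, the untouched minority gains ground with each round of replacement, particularly in pools that are long-lived or formed by division.

Your naïve loss would suggest that disadvantage, and the memory gate is where cells with an intact gene might collect. You could then announce that the regulator restrains memory when B cells actually need it to persist.

This is established in some CD4-Cre knockouts. As naïve T cells disappear, rare undeleted cells fill the CD44-high compartment, in CD4 or CD8 cells or both, sometimes in young mice whose CD44-high frequencies look normal. B cells need not respond to empty space as T cells do, so for your line it remains a suspicion.

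To settle it, do what a T cell study should do in both lineages: genotype the naïve and memory-phenotype cells separately. Sort them from young and nine-month-old mice, and run genomic PCR that resolves floxed and deleted alleles. Quantify mixtures by qPCR against an unaffected locus and Cre-negative floxed cells. Full deletion would leave altered differentiation plausible. If the enlarged population retains the gene, report that mutants were lost or outcompeted, and drop the claim about memory.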